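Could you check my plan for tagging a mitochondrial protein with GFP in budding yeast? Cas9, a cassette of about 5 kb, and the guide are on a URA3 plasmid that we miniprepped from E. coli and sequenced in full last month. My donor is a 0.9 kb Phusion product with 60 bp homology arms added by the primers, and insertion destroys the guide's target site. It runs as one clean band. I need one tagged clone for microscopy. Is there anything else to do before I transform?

Go ahead with the DNA you have.

Extra checks are worthwhile when yeast must build the Cas9 plasmid from PCR fragments, especially ones longer than 3–4 kb. Such products can lack their terminal overlaps while looking normal on a gel, and the marker and origin can then circularize without Cas9. Your cassette is already part of a sequenced, circular plasmid, so it has no ends to join. Your only PCR product is a short donor, for which Phusion is adequate.

1. Purify the donor and measure its concentration.
2. Transform your usual amount of plasmid with 500–1000 ng of donor. Include a no-DNA control and select on medium lacking uracil.
3. Restreak about eight colonies and run PCR across both insertion junctions, pairing a GFP primer with a genomic primer outside each homology arm.
4. Sequence the tagged region in one or two positives to confirm the reading frame and exclude mutations.
5. Check for mitochondrial fluorescence and normal growth, then freeze a confirmed clone.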